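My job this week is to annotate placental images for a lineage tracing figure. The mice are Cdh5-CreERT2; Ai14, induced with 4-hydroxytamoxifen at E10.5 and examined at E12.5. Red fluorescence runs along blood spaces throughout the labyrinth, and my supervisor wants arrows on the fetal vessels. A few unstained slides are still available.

If I follow color alone, some arrows will land on maternal spaces. Besides endothelium and roughly 70% of blood progenitors, this induction marks sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I, which border maternal blood. MCT4-positive layer II stays unlabeled, so staining only that layer would hide the problem.

I'll examine tdTomato with both MCT1 and MCT4 by confocal microscopy, and place arrows only where CD34 on the adjacent section confirms a vessel. The evidence for this pattern is slim, so I'll verify that layer II really runs between two red compartments.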